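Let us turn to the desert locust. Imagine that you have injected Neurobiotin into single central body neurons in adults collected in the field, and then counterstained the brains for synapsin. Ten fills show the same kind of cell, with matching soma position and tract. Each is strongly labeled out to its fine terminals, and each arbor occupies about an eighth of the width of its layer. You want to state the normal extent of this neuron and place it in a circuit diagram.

Can we take that narrow arbor at face value? Recall when repetition would mislead us. If all our cells had been labeled through one genetic driver line, the driver might have altered their growth, and every animal could display the same abnormality. We would then need to look for shortening in other known types in that line, and to confirm our cell by an independent route.

But these locusts came from the field, and the tracer entered through an electrode after the neurons had grown. There was no driver to affect their development. The usual concern with an injection is an incomplete fill, and strong labeling out to the fine terminals argues against that.

So we go ahead in the ordinary way. Divide each arbor's width by its layer's width, locate the edges against the synapsin stain, and report the average and spread with the numbers of cells and animals. Then put the neuron into your diagram at its measured width. Occupying a small part of a layer is just what columnar neurons normally do.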